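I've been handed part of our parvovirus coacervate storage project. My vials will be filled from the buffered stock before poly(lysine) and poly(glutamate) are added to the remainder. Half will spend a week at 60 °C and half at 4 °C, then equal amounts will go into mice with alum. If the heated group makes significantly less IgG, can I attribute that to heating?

In a carrier project, I should ask what enters the syringe besides antigen, since leftover carrier can weaken a response and pass for storage damage. Virus recovered from these coacervates raises less IgG with alum even when unheated and infectious, possibly through epitope masking or competition for alum.

That requires the virus to have been through the coacervate procedure, though. Mine is drawn off beforehand, so it meets no polypeptides and needs no release solution. My groups differ only in storage temperature. I'll run the two as planned, titrate IgG against native virus, and attribute a clear drop to the heat treatment.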